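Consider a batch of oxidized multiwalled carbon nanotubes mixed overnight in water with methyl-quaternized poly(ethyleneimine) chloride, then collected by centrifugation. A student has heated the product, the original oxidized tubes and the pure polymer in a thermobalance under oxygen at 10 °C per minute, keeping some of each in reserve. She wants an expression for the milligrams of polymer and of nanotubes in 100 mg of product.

Let w be the polymer mass fraction. If the polymer loses a fraction a of its mass by 400 °C and the tubes beneath it lose b, the total loss is

L = wa + (1 − w)b.

Blank correction substitutes the bare tubes' loss for b. Yet coated tubes apparently burn alongside their polymer, so b can be far larger, and w can come out two- to threefold high. With b unknown, this equation cannot determine w.

Nitrogen supplies a balance that does not depend on when anything burns. If binding preserves the polymer's composition, the nitrogen mass percentages obey

N_product = wN_polymer + (1 − w)N_tubes,

which rearranges to

w = (N_product − N_tubes)/(N_polymer − N_tubes).

She should therefore wash out free polymer and nitrogenous reagents, dry the samples, and run CHN analysis on the product, original tubes and same chloride salt. The numerator must clearly exceed replicate scatter. Her 100 mg then contains 100w mg of polymer and 100(1 − w) mg of tubes.

Support for early burning is indirect. She can check it by inserting w into the first equation and comparing b with her blank.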